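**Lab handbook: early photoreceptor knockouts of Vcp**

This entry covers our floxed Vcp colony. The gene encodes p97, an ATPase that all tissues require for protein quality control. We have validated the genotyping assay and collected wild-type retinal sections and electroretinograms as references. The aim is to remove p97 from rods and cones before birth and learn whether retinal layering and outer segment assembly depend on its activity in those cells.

A conditional phenotype reflects every tissue in which Cre has removed a needed gene.

1. Obtain the 219-kb BAC-Crx-Cre and verify its identity with the supplier. This matters most, because the 12-kb Crx-Cre also deletes in retinal pigment epithelium (RPE) and brain and can add whorls, stunting, and early death. The BAC line can reveal outer segment failure with layering and growth preserved.
2. Run a tdTomato reporter cross to confirm that photoreceptors are labeled and RPE is spared. Check bipolar cells, which also express Crx. The driver evidence covers only one gene pair, so never skip this.
3. Pair Cre-positive flox/+ with flox/flox mice to obtain knockouts and littermate controls.
4. Stain sections for p97, because inner retinal protein masks its loss in lysates.
5. Collect histology and electron microscopy at postnatal day 9, electroretinograms near day 15, and histology near day 17, because later degeneration obscures developmental defects. Poor light responses cannot distinguish the drivers.
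6. Track weight, teeth, and whorls, since abnormalities may signal deletion beyond the neural retina.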